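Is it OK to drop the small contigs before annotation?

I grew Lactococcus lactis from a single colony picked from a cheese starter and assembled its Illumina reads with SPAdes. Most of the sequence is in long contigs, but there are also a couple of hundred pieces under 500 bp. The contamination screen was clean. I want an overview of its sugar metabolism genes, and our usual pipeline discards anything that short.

Calling those pieces redundant alleles would be a misdiagnosis. That trouble arises in heterozygous diploids, where a shattered short-read assembly can hold both versions of a region, grow by about half, and still lack real sequence. A length filter then merely conceals the damage.

Your culture is a clone of a bacterium, with no divergent parental chromosomes to pull apart. Its small contigs are most likely repeats or low-coverage debris. Apply your usual filter, confirm that size and completeness suit the species, and annotate. Check the reads before declaring any particular gene absent.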